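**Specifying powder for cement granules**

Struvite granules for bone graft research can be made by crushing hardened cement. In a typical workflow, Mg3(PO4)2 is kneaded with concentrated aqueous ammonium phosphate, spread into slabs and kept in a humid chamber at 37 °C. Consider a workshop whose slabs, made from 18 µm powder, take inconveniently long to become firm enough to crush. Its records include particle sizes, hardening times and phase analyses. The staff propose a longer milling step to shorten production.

The kneading liquid is aqueous, which means that water for the reaction is present throughout each slab from the outset. Particle size can therefore be chosen on ordinary kinetic grounds. Smaller grains dissolve more quickly, and the proposed milling should bring hardening forward.

A different rule governs cements carried in water-free glycerol and hardened by immersion. In those materials, fine powder is thought to slow the inward movement of water, so that dittmarite forms at the expense of struvite and conversion gains nothing. They are best kept mostly coarse. The workshop's slabs undergo no such exchange of liquids, and that restriction does not carry over.

To set the milling time, withdraw powder at several intervals and measure each size distribution. Knead the samples with the same solution at the same ratio, cast slabs of equal thickness, and record when each can be crushed cleanly. Confirm the composition by the usual phase analysis. Adopt the shortest milling time that meets the schedule, since very fine powder can need more liquid and may stiffen before it has been spread.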